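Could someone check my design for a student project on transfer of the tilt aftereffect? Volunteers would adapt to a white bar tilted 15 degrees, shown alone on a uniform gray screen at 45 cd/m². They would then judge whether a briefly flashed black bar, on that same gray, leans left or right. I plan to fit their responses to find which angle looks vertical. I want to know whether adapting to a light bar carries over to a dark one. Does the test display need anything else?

No, a black bar on plain gray is the right test here.

The display would need more if your adaptor sat among lines or texture. Aftereffects weaken when the background changes between adaptation and test. After adaptation to an illusory contour formed by offset lines, for example, a bar on gray can miss transfer that shows up among similar lines without offsets. But your white bar sits alone on the very gray you use for testing. The backgrounds already match, and adding lines would create a mismatch.

Run it as you intended:

1. Keep the gray at 45 cd/m² throughout, and fix the viewing distance, head position and fixation point.
2. Measure each observer's unadapted baseline with the black bar, using a range of tilts on both sides of vertical. Use the same test duration you will use after adaptation.
3. Present the white adaptor, then alternate brief tests with top-up adaptation. Run clockwise and counterclockwise adaptors in separate blocks.
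4. Add blocks with a white test bar, with their own baseline, so that you have a same-polarity aftereffect for reference.
5. Counterbalance the block order, and leave breaks for adaptation to fade.
6. For each condition, fit the proportion of rightward responses against test angle. The 50% point is the point of subjective vertical.
7. Subtract the corresponding baseline from each adapted value. Reverse the sign for counterclockwise adaptors so that the two directions can be averaged.
8. Compare the black-bar and white-bar aftereffects within observers, and give confidence intervals.

A reliable shift for the black bar means that adaptation carries over from light to dark, and the white-bar result gives you a scale for how much. Go ahead and test on your plain gray.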